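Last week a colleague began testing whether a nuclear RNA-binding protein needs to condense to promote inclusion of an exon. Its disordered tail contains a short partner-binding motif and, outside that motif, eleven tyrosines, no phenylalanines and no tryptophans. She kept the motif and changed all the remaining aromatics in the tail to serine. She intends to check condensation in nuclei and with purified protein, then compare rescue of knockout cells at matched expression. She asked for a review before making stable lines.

Different aromatic types in one disordered region can do different jobs. Replacing them together misleads when a rarer type supports function separately from condensation. In TDP43, for example, two tryptophans outside the conserved helix support splicing, while changing phenylalanines alone suffices to block droplets. Her tail, however, has only tyrosines outside its motif. There is no second type to spare, and her construct already is the single-type substitution. She should proceed as planned. Rescue without condensation would argue against a requirement, while failed rescue would remain ambiguous, as it does for any such mutant.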